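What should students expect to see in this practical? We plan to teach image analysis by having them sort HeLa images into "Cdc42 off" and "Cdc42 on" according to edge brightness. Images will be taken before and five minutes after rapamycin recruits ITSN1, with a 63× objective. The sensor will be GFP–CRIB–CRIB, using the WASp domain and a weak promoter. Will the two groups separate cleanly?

Your exercise needs an empty edge in the "off" state, and your probe has the same binding module twice running. When one copy lets go of something, its neighbour can keep it close enough to rebind. That helps with the intended target, but can equally rescue weak contacts with other things.

With WASp, those other things are probably membrane phosphoinositides. The explanation is untested and the evidence is qualitative, but expect this tandem to give a rim before rapamycin, despite the weak promoter. Students would put resting cells in the "on" pile, and the true before-and-after difference would probably be reduced. They couldn't safely treat that first rim as Cdc42 activity.

For the class, switch to a single WASp CRIB fused to dimericTomato. Moving GFP between the two CRIBs is another option. Each partly prevents the resting rim and relocates better than one domain on a monomeric tag, with the dimer responding most. Check unstimulated cells against free fluorescent protein beforehand. Even the dimer leaves about 70% of the cytosolic signal in place, so have students measure paired images of the same cell: subtract background, calculate 100 × (1 − after/before) for the cytosol, and confirm that the membrane-to-cytosol ratio rises.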